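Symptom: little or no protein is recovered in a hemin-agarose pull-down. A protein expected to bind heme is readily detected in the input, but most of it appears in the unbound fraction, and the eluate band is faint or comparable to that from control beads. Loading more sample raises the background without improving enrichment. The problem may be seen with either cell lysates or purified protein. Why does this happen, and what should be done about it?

Most often, the protein's heme site is already occupied or cannot reach the immobilized hemin. Loading more sample fixes neither and simply adds nonspecific binding. First test the beads with apomyoglobin or serum albumin. If this control binds, work through causes 1 to 3. If it fails in your buffer, start with 3 and 4.

1. The site is occupied. Look for color or a Soret peak near 400 to 420 nm in the purified protein. Express it without added hemin or aminolevulinic acid, or treat mammalian cells with 0.5 mM succinylacetone for about 24 hours in heme-depleted medium. Purified protein can be stripped with cold acidic butanone if it tolerates refolding.

2. The tether prevents binding. Hemin is coupled through its propionates, which many proteins need for recognition, and the linker may not reach a deep pocket. Suspect this if the protein binds free hemin but not working beads. A longer spacer may help, but a solution assay is usually the better route.

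3. The conditions interfere. Remove imidazole, DTT and carrier albumin, and wash serum from cells before lysis. Start with 20 µL of beads in 50 mM HEPES, pH 7.5, and 150 mM NaCl, keeping nonionic detergent at 0.05% or less. Bind for one hour at room temperature, or longer at 4 °C for lysates, then wash three times quickly to retain weak binders.

4. The resin has deteriorated. Try a fresh lot, protect it from light and prewash it thoroughly, since leached hemin competes for binding.

Once binding appears, check specificity by preincubating a parallel sample with 50 to 100 µM fresh hemin, which should reduce recovery. Elute both in SDS sample buffer and run them beside plain agarose controls.

If recovery stays poor, titrate hemin into about 5 µM protein and compare spectra with hemin in buffer. If nothing changes, follow a 1:1 mixture for six hours in the dark with and without 5 mM DTT, since some TANGO2-family proteins, and possibly other carriers, bind slowly unless a reductant is present. DTT can itself alter heme, so age hemin-only controls alongside. If there is still no saturable Soret change, the protein may be misfolded, need a partner or ferrous heme, or not bind heme.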